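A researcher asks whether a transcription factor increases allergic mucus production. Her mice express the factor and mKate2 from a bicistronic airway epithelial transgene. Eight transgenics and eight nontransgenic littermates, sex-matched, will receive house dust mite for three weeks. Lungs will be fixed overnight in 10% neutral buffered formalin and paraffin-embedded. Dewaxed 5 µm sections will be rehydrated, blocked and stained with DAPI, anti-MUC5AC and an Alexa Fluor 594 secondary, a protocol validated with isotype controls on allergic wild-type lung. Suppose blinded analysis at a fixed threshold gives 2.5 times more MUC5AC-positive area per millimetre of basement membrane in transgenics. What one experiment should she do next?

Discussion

Start with what could contribute to the measured area. Littermates, sex matching and blinding address background and observer bias, while normalising to basement membrane allows for the amount of airway sampled. Processing can wash out luminal mucus, but intracellular granules largely remain, and both groups receive the same treatment. Nonspecific antibody binding is also an unlikely explanation, given the isotype controls on inflamed lung.

Those controls, however, came from animals without mKate2. This protein absorbs near 588 nm and emits near 633 nm, so an Alexa Fluor 594 filter set collects it efficiently. It is present only in transgenics, in the very epithelium being scored. At a fixed threshold, even a modest contribution could push weakly stained pixels into the positive class and enlarge the apparent area.

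The question is therefore whether mKate2 reaches the microscope still fluorescent. Formalin crosslinks it in place without necessarily destroying its chromophore. Alcohol, xylene and hot wax often quench fluorescent proteins severely, but the loss varies and can be incomplete after rehydration. This protocol also lists no heated antigen retrieval, which would probably remove what remained. Residual fluorescence is thus a credible risk, and it would point in exactly the direction of her hypothesis. The 2.5-fold difference may be real, but these images cannot establish its size.

Repeating the cohort with the same stain would preserve the ambiguity. Moving to Alexa Fluor 647 would reduce it, although mKate2 has a long emission tail. A brightfield readout avoids it entirely and needs only the existing blocks.

She should stain adjacent sections from all sixteen mice with the same MUC5AC antibody, using peroxidase and DAB detection, and repeat the blinded area measurement. A no-primary section of each genotype should confirm that eosinophil peroxidase has been quenched. I am confident this will separate the explanations: a persisting excess supports increased epithelial MUC5AC, whereas its disappearance would implicate the reporter.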